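A tag added to make a molecule detectable can also change its behaviour. Take TRPM2, a channel that admits calcium into human cells. Three copies of a small tag on its tail nearly silence its response to peroxide, probably by disturbing its opening machinery. Trimming to one copy largely restores the response. An apparent fault in a molecule can thus depend on its accessories.

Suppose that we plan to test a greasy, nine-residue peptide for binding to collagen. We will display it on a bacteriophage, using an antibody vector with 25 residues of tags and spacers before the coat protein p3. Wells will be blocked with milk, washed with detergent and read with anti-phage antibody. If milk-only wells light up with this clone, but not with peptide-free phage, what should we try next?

Like the channel, our peptide has a string of tags beside its working surface. Here the possible symptom is unwanted binding, and the mechanism is unknown. Limited evidence shows that peptide and linker together can make a selective binder look indiscriminate. Clean peptide-free phage cannot rule that out, and another blocker would only test the same fusion.

The next step is to cut the linker to three alanines. Compare old and new versions in dilution series, with equal particle numbers, on collagen and milk alone, including peptide-free phage for both. If the short version binds collagen while its background drops, keep the peptide and adopt that vector.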